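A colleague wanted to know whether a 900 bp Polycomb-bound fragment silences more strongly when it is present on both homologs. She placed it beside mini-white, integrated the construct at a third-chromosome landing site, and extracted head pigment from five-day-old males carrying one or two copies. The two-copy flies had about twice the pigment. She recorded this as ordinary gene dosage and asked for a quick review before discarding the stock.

Judging against a doubling is customary, but it can hide pairing-sensitive silencing, because at some sites mini-white alone rises far more than twofold in homozygotes. She should keep the stock and measure both zygosities alongside the fragment-free reporter at the same site, matching age and sex. The score is (test heterozygote/test homozygote) divided by (control heterozygote/control homozygote). If the control doubles, her line scores 1, meaning little or no such silencing. If it rises eightfold, her line scores 4, indicating silencing. Until she has that control, the answer is undetermined.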